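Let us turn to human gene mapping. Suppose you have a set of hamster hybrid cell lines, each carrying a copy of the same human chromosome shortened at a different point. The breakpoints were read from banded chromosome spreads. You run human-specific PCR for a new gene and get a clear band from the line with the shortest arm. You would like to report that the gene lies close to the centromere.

Notice that the breakpoint came from a microscope, while your band could come from anywhere in the cell's DNA. A supposedly lost fragment surviving elsewhere would make a distal gene look proximal. Wheat deletion 1AL6 likewise keeps some distal markers, though the mechanism is unconfirmed. So score your gene and several known distal markers across all the lines, ordered by breakpoint. Whatever is missing from a longer arm must be missing from every shorter one. Set aside any line that repeatedly breaks that order, and place the gene using the rest.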